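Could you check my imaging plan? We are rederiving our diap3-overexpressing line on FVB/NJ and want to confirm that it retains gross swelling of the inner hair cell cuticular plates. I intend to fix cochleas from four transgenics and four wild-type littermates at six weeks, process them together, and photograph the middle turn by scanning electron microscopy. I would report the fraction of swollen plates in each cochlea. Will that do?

Yes, that will do. Plate size becomes misleading in older animals: by four months, wild types in one FVB/NJ colony have enlarged, knobbed plates that surface area cannot distinguish from transgenic swelling. Your mice will be six weeks old, when wild-type plates look regular and gross swelling stands out.

Keep cochlear position and viewing angle consistent, code the images, and divide swollen plates by cells examined in each cochlea. Tally any fused bundles separately. This question requires no sections through the plate, so book the scanning microscope and proceed as planned.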